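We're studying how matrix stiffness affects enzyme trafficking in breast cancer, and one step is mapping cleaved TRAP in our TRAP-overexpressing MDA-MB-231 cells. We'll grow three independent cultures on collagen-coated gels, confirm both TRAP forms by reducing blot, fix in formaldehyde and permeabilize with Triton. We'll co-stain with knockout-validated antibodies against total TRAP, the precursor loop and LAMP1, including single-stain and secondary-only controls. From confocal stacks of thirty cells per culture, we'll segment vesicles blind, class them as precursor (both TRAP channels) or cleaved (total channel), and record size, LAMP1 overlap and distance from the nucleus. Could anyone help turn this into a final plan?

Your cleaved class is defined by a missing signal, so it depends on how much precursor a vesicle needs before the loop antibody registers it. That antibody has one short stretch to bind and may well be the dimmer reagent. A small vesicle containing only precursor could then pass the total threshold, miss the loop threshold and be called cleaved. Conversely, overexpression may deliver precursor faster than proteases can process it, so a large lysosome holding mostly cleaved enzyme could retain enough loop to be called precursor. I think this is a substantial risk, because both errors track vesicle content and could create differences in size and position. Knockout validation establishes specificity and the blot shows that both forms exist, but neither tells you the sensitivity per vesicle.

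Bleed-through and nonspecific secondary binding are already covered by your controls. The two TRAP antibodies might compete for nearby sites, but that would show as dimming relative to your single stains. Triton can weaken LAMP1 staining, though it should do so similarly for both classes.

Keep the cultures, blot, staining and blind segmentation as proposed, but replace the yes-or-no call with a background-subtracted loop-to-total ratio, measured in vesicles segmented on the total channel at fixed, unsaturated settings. Before naming that ratio, ask whether a bright vesicle could lose loop signal without any cleavage. The blot unfolds TRAP, whereas in fixed cells a conformation or binding partner could hide the loop. This might happen only inside vesicles, so the reference must contain precursor that has trafficked normally.

Screen parental or mock-transfected cells by reducing blot for a line with precursor but no detectable cleaved form. Grow it on the same gels, stain and image it identically, and compare vesicles of similar total intensity, leaving those too dim for reliable loop detection unclassified. If low ratios appear only in cells containing cleaved TRAP, that supports calling those vesicles enriched in it. If they also appear in the control, or no suitable control exists, report them as TRAP lacking an accessible loop epitope, with the form unassigned. Either way, record size, LAMP1 overlap and nuclear distance, using the three cultures as replicates.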